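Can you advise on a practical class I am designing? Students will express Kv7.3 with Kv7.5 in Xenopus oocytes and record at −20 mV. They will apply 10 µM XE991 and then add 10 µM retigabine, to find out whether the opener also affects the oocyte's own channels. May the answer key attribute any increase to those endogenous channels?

No, an increase can come entirely from Kv7.3/Kv7.5. That XE991 dose leaves roughly half the cloned channel's current, and retigabine raises it above baseline, whereas Kv7.4 hardly recovers. Kv7.5's poor sensitivity to XE991 may account for this, or Kv7.3 may heighten the retigabine response. Labs disagree in their findings, so try your own oocytes first. Record in vehicle, in XE991 until block is steady, and in both drugs, with uninjected oocytes alongside. If current rebounds only in injected oocytes, credit the expressed channels in your key.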